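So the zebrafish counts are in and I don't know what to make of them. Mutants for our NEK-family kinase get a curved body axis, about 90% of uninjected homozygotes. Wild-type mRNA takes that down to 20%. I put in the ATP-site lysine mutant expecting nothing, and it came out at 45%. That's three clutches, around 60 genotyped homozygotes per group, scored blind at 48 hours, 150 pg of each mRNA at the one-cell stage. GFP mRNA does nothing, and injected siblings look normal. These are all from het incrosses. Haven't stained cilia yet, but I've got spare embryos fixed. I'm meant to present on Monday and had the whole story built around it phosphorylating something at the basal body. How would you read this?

I'd read this as partial rescue, with kinase activity probably contributing. The lysine mutant gives about two thirds of the wild-type effect, but you don't yet know it's dead. There are three main explanations, likeliest first:

1. Residual activity is enough at 150 pg. Lysine mutants can be leaky, especially arginine substitutions. Titrate both mRNAs at 15, 50 and 150 pg, alongside a catalytic aspartate-to-asparagine mutant. If that expresses equally but fails to rescue, leakiness is likely. Confirm with an IP kinase assay.
2. The protein also has a scaffolding role. This becomes the favourite if both mutants rescue despite having no measurable activity.
3. The mutant assists maternal wild-type protein, which het incross embryos may carry. Test this last, using maternal-zygotic mutants if rescued homozygotes will breed.

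Before Monday, plot each clutch separately to check that wild type consistently wins. Stain your spare embryos for acetylated and gamma tubulin, looking at the pronephros and central canal, and keep tissue for genotyping. Normal-looking cilia could still have a motility defect.

I'd present it as "Wild-type mRNA rescues axis curvature, and an ATP-site mutant rescues less efficiently." Mention that lower mutant protein levels could also explain the gap, and keep basal body phosphorylation as your working model, with the aspartate mutant as the next test.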